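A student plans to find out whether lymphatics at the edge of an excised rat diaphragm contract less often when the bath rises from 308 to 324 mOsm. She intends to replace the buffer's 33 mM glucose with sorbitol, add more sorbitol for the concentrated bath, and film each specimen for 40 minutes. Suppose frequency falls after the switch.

**1. Would the fall measure the effect of osmolarity?**

No. Sorbitol itself slows these vessels, and more sorbitol slows them more. Her initial substitution alone roughly halves frequency in 10 minutes, and her switch raises dose and osmolarity together.

**2. Could she add glucose instead?**

Glucose cannot be presumed neutral either, since 23 mM slows mouse popliteal lymphatics relative to 5 mM. She should compare her intended level with about 5 mM and fix it where frequency is not suppressed, rebalancing and revalidating the buffer after any reduction.

**3. What should she run?**

She should vary only mannitol. Provided 16.5 mM glucose passes that comparison, she combines it with (in mM) 119 NaCl, 5 KCl, 25 HEPES, 2 CaCl2 and 2 MgCl2, at pH 7.4 and 37°C. She records 5 minutes with 16.5 mM mannitol, then switches to 33 mM, having verified 308 and 324 mOsm by osmometer. She compares peak and late rates with baseline and unswitched controls, and cuts the run to about 20 minutes of total mannitol exposure, equilibration included.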